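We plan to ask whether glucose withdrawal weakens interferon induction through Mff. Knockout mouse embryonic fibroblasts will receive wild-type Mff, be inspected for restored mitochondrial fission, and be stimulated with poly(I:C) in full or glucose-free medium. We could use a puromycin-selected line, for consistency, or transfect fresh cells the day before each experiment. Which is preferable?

Either way, the starting material is approved on its shape, although the experiment depends on its performance. Shape can conceal a weakness that only a later demand exposes. Channels moulded in a water-softening plastic look excellent when dry, yet lose much of their depth on soaking and sealing, so early inspection overpredicts flow.

Restored fission could similarly overpredict signalling. If the fed cells already respond like knockouts, glucose withdrawal has no Mff-dependent response to suppress, and real regulation would be missed.

Choose fresh transfection. Stable wild-type Mff can fail to restore IFN-β, probably because it is already excessively phosphorylated at serine 146, the inhibitory AMPK site. Stable S146A rescues, but largely escapes the regulation under study. Use about 1.25 µg of plasmid per well of a six-well plate, without selection. Before withdrawing glucose, check that phosphorylated relative to total Mff resembles the parental ratio, and that fed cells make more IFN-β mRNA than empty-vector knockouts eight hours after stimulation.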